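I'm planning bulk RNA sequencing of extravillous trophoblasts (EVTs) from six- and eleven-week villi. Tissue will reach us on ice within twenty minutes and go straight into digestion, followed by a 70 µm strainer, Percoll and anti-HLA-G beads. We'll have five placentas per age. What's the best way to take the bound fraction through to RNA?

Most people would worry first about RNA decay, but twenty minutes on ice gives little cause for that. I'd look harder at letting one antigen decide what enters a pooled measurement. Other lineages often share a supposedly exclusive marker, and their behavior gets credited to the intended cells. OX40-Cre mice, used to delete genes in T cells, also delete them in epidermis, so skin defects can pass for immune ones.

Your equivalent is syncytiotrophoblast. It would inflate hormone transcripts, and unequal carryover could masquerade as an effect of gestational age.

Its multinucleated fragments get through straining, Percoll and HLA-G selection, probably aided by weak HLA-G positivity and perhaps by trapping. A second column may just recapture them. Instead, inspect every eluate with bright field and Hoechst, counting several hundred objects. Use a micropipette to separate the large multinucleated bodies from the small mononucleated EVTs, and count again. Then spin the EVTs at 300 × g for five minutes at 4°C, wash in 1 mL cold PBS, spin again and lyse.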